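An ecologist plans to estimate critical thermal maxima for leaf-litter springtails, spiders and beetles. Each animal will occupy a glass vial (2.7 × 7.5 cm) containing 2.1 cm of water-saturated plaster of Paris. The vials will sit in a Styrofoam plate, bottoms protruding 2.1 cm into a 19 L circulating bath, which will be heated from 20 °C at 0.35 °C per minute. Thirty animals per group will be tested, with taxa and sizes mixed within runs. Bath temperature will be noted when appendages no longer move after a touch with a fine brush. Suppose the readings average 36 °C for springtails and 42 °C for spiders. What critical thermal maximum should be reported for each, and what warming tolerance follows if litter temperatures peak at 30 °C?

The number recorded is the water temperature, but the number needed is the animal's. Heat must pass from the bath through glass and wet plaster to the surface where the animal stands. Animals this small follow their immediate surroundings quickly, so their own thermal inertia matters little, and saturated plaster makes desiccation unlikely over a ramp of about an hour.

Some heat is first spent warming the plug. For a radius near 1.3 cm and a diffusivity of roughly 0.2 to 0.3 mm²/s, its centre trails the bath by two to three minutes, or around 1 °C at this ramp rate.

Heat also escapes upward. The plaster surface lies only at the waterline, and the remaining 5.4 cm of vial is unheated. The surface loses heat to this cooler space, while water evaporates from it and condenses above or escapes during probing. That loss grows as the bath climbs above room temperature. Together, these effects plausibly leave the animals roughly 1 to 3 °C below the bath, and more if they climb the walls. This is substantial against a 6 °C margin, and mixing taxa within runs does not remove it.

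The 36 and 42 °C readings should therefore be reported only as bath temperatures at immobility. The implied warming tolerances of 6 °C for springtails and 12 °C for spiders are likely overestimates, although spiders probably remain the more tolerant group. Actual maxima require a fine thermocouple at animal height in identically handled dummy vials throughout the ramp. Each reading should be converted with that calibration before subtracting 30 °C.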